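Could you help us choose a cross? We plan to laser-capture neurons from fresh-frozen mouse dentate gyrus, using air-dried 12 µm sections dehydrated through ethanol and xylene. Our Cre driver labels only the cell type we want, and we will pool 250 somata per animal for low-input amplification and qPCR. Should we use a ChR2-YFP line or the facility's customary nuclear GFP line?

Most people would worry about RNA yield, but 250 somata are enough with amplification.

What catches my eye is a less informative label being favoured because it withstands processing. That is often a needless sacrifice, since anchored signals can outlast harsh treatment. ChR2-YFP, held in the membrane, still outlines dendrites after drying and solvents, whereas soluble GFP vanishes. People who need shape to tell cells apart therefore lose something valuable by retreating to a nuclear label.

However, your driver already identifies the cells. Every green nucleus belongs to a neuron you want, and seeing its dendrites would change none of your choices.

Use the nuclear line. Air-dry for five minutes, dehydrate just before capture, collect the somata with labelled nuclei, and lyse each batch within about an hour.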